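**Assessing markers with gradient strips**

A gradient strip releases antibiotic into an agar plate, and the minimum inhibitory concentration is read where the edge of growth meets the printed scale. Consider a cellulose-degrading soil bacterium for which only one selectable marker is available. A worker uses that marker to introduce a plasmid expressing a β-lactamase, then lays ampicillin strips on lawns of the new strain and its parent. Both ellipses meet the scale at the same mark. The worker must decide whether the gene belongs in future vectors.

Declaring the gene useless would mistake a result for ampicillin on agar for a property of the gene itself. A strip covers many concentrations, but it tests just one compound under one growth condition. Protection may appear with a related compound or in liquid culture. In *Eubacterium limosum*, for example, carbenicillin plates can select for ampR when ampicillin plates cannot. The evidence is limited and the cause unsettled, so each new host needs its own test.

First, compare the two strains on carbenicillin, using split plates at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. The ampicillin reading cannot supply the dose, and the customary 100 µg/ml may inhibit both strains. Next, run this series in broth for each antibiotic. Seek concentrations that completely suppress the parent while the plasmid carrier grows. Where both fail at the same step, insert doses just below it.

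Verify any promising plate condition with newly transformed cells, a no-DNA control and a plasmid check. Report the four combinations of drug and medium separately.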